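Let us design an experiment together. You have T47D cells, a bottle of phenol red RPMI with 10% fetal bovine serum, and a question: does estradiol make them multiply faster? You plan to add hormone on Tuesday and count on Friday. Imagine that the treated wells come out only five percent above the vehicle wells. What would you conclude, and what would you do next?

Many of you will say that the serum already supplies all the estrogen the cells can use. But those same cells can respond in that same serum if you replace their medium every day. T47D cells release something that raises baseline growth and shrinks the extra response to estradiol, and you have left it on them since Tuesday.

Would more hormone help? No. In unchanged medium, neither a higher dose nor daily re-dosing helps. The released factor is unidentified. It may inhibit estrogen signaling, or it may already drive the same ER-dependent growth, but removing the old medium works either way.

So here is your next experiment. Seed about 10,000 cells/mL in 12-well plates on Monday. On Tuesday, take off all the medium and give fresh medium with about 1.1 nM estradiol or vehicle. Do that again on Wednesday and Thursday. Replacement slows the controls, so they must get every change too. On Friday, count both groups and divide the estradiol count by the vehicle count.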